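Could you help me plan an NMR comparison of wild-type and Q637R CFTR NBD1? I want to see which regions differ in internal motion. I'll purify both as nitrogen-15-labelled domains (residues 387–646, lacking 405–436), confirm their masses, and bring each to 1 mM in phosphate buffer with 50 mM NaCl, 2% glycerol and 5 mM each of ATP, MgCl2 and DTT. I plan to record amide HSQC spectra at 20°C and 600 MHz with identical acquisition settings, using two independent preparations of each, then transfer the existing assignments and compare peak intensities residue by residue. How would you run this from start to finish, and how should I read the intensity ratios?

HSQC peak heights depend on overall tumbling as well as local motion. Your roughly 26 kDa domain can pair into ATP-bridged dimers, and even a 1 mM dissociation constant would put half of it in dimers at your concentration. Dimers broaden peaks generally, while monomer–dimer exchange broadens some selectively, mimicking internal motion. Q637R could shift that equilibrium, and replicates would reproduce the effect.

After checking masses, match the pH and record both proteins at 1, 0.5, 0.25 and 0.1 mM. Compare shifts, linewidths and heights corrected for concentration and scans, and estimate tumbling times from nitrogen-15 R1 and R2. Work where these stop changing with dilution. Then transfer assignments, checking carefully around 637, and calculate mutant/wild-type ratios normalised to the rigid core, using your duplicates to judge scatter.

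Clusters of low ratios that survive dilution suggest added microsecond-to-millisecond exchange or faster solvent exchange. High ratios suggest less exchange or more fast flexibility. Relaxation dispersion and heteronuclear NOEs help distinguish these. Ratios at 1 mM alone cannot be assigned to internal motion.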